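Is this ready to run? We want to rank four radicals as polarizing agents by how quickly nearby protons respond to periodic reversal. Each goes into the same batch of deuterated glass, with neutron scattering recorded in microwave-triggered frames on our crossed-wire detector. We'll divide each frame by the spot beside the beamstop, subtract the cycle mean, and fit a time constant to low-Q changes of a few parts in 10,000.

Differences in solvent deuteration could spoil a ranking, but your single batch takes care of that. My concern is that you treat whatever varies over the cycle as belonging to the sample. An instrument can have a repeating pattern of its own, which passes straight through mean subtraction and bends any curve fitted afterwards.

Each of your time constants could therefore be a blend of radical and detector. The weakest responder would be distorted most, in a direction I can't predict, so the order itself could be wrong.

The plan needs two changes. Multiwire pixels can oscillate with the framing by around 7 × 10⁻⁴, each row at a different phase, probably owing to the readout. A beam spot displays this as apparent transmission, so stop dividing by it. The oscillation also runs along the spot's wires into your fitting range, so add a run of radical-free glass with the same microwave cycle, trigger, frames, geometry and beamstop, and comparable statistics. Extract cosine and sine coefficients at each Q, and subtract both of the blank's from each sample's before fitting.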